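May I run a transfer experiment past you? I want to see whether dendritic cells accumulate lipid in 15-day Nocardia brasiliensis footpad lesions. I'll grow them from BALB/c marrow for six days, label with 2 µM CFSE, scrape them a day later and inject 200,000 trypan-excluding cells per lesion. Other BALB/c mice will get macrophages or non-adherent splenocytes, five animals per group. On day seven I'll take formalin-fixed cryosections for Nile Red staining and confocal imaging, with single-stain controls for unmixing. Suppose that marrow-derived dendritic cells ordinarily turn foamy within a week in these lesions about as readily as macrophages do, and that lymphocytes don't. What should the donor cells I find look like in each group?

On the face of it, you should find green, droplet-filled cells in the dendritic cell and macrophage groups, and small green cells without droplets in the splenocyte group. Seven days gives them the time they need, and cryosections retain neutral lipid as long as you avoid alcohols.

What could undo that is mistaking host cells for donors. Many injected cells will die, and these lesions are full of foamy macrophages ready to eat them, so a host cell could end up with both CFSE and lipid. To mislead you, though, the swallowed label would have to resemble a living donor cell. It should instead sit in a few phagosomes, where acid dims fluorescein and the labelled proteins are digested, whereas an intact donor has label throughout its cytoplasm. Your splenocyte recipients also give you a check, since substantial transfer would produce large, green, foamy cells there too. The dendritic cells and macrophages should divide little, so survivors ought to remain identifiable, though dimmer, and your unmixing will separate them from Nile Red emission.

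So I think the first expectation holds. Donor cells may be sparse, but many of the dendritic cells you find should be enlarged and packed with Nile Red-positive droplets, about as often as the transferred macrophages are. The donor splenocytes, being mostly lymphocytes, should remain small and round, with a thin rim of cytoplasm and few or no droplets.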